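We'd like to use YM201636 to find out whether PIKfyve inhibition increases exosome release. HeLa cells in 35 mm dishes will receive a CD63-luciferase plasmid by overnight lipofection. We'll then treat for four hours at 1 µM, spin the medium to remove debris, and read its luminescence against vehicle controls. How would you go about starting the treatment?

Start from what will already be in the dish. Materials used to prepare cells don't vanish when their job is done, and they can change how much of a later addition stays in solution. An assay read in a tube gives you no occasion to see that happen.

In your case the material is lipofection reagent. Bench experience, so far unexplained, is that YM201636 readily forms a precipitate with transfection reagents. The cells would then be underdosed, and you could dismiss a real effect on secretion as small or irreproducible.

Neither spike the overnight medium nor settle for replacing it once. Remove it, and rinse at least three times with 2 mL of warm, drug-free complete medium, vehicle dishes included. Begin the collection period when you add the inhibitor, diluted in fresh medium.

Put the dishes under a microscope after dosing and before harvest, checking for particles against the transfected vehicle dish. Don't be satisfied by a few vacuoles, which 100 nM can produce. Dose a mock-transfected and an untransfected dish alongside, and if the mock responds less, or you see precipitate, increase the rinses before the concentration.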